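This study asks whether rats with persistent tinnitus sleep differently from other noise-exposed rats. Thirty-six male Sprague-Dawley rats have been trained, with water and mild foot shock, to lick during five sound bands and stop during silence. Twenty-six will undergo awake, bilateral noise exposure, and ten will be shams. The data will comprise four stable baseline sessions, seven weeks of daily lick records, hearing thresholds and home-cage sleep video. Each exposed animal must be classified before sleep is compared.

Only sessions run on a rat's baseline shock settings will be eligible for analysis. Withdrawing shock would loosen suppression and carry even shams over a baseline cutoff, whereas sparse punishment stabilizes controls without abolishing tinnitus-like licking. All animals will therefore retain their minimum effective one-second shock throughout. It will follow at most half of silent licks, never within two seconds of silence onset, with limits of two per preceding band and ten per session.

The outcome will be silent licks divided by silent trials for each preceding band. Lick-free runs beginning with a sound trial will be excluded as inactivity. The cutoff will be the highest of the four baseline values. Rats consistently above it in at least one band across weeks five to seven will be classed as positive.

We will compare sleep only after verifying that shams remain within cutoff, sound-trial licking is unchanged, and hearing is similar in positive and negative rats. Because the task does not independently establish tinnitus, we will describe positives as tinnitus-like and acknowledge that remission could reflect relearning.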